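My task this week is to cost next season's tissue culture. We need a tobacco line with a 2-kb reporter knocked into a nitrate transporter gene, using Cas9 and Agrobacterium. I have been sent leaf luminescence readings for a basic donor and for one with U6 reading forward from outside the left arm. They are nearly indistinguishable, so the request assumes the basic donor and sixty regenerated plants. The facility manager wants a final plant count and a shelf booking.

The count depends on knock-in frequency, and that depends on a donor choice I don't think has been settled. These readings tell me about U6 on the left, facing forward. On the right, facing backward, the same promoter might give several times the signal. A basic donor can produce no stable lines at all. Even if it managed 1%, my chance of getting nothing from sixty plants would be 0.99^60, or about 55%.

So the first budget item is one more construct, with U6 outside the right arm and antisense to the insert. I won't pay for another promoter class yet. Polymerase III might stop early, but opening the duplex may not require it to finish.

All three modules need flanking guide sites for release, the same nuclease and guides, and the same in-frame, intron-containing reporter. I'll schedule at least three independent infiltrations, read them after two days, and divide each activity by the basic donor's. The best gets the shelves. Support for the right end is slim and the mechanism is unproven, so I want this check, but if there is no time I'll choose the right-end reverse design.

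I'll also price vCas9, which makes staggered cuts, and tethering, which uses piggyBac repeats around the donor and integration-defective transposase on the Cas9 C-terminus. I mustn't multiply their gains. With everything combined, approaching one plant in ten is a reasonable hope.

For a 95% chance of at least one line, I need ln(0.05)/ln(1−p) plants. That is about 300 if p is 1%, 100 if it is 3%, and 32 if it is 9%. Leaf ratios won't give me p directly, so I'll reserve space for 100 provisionally and state the assumption. The quote must also cover sequencing both junctions from outside the arms, checking the whole insertion, and growing progeny to follow segregation.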